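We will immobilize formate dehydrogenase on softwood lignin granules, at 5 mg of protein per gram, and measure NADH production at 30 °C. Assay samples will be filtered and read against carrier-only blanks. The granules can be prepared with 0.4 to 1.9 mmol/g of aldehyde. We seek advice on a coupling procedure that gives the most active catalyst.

**Review.** Lignin's colour is the obvious concern for an absorbance assay, but the filtration and blanks address it.

I would attend instead to the support left between the coupling sites. Supposedly passive solids often accumulate solutes through a multitude of minor interactions. Even the agarose used to hold microbes for microscopy raises background if added before staining, possibly by retaining dye. Here the granules themselves will bind enzyme, so a sparse, seemingly gentle formulation could capture everything and catalyse little.

On lignin, reducing aldehyde density can cost most of the recoverable activity, probably because hydrophobic contact outweighs the damage from extra linkages. Support for this is slim, so begin at 1.5 mmol/g and compare neighbouring densities by activity per gram of washed granules. Test adsorption on granules prequenched with sodium borohydride. If it is substantial and recovery is poor, apply a hydrophilic polyethyleneimine coating.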